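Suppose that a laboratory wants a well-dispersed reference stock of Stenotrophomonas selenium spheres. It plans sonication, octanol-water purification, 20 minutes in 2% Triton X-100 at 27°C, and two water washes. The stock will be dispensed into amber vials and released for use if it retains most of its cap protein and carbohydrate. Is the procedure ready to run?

The release test uses a chemical inventory to certify a physical state. Such a test fails whenever stability depends on something that the inventory omits, whether an unmeasured component or the way the layer is arranged.

Here the inventory omits lipid, the largest measured component of the cap. Triton usually removes little protein or carbohydrate, so a badly aggregated stock could pass.

Indeed, this mild wash can cause more aggregation than boiling 10% SDS, which strips more cap. Disruption of an inner stabilizing layer is a possible, unproven explanation. SDS is not a dependable substitute, because diameter holds in some preparations and grows in others, for reasons unknown. Agreement between laboratories is incomplete, and each should test its own particles.

The procedure therefore needs two release criteria, assessed against untreated portions of three batches. For composition, add lipid, extracted with 2:1 chloroform:methanol and assayed with sulfo-phospho-vanillin at 540 nm. For aggregation, measure diameter and polydispersity in water, and survey several fields by electron microscopy. Release the stock only if it passes both.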